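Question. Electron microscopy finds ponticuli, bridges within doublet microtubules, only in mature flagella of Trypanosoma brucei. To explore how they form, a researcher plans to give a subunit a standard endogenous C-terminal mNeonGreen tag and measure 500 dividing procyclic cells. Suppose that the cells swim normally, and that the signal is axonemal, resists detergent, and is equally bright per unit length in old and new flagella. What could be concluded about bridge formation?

Model answer. Two schedules are being compared, one from unmodified material and one from a labelled derivative. A gap between them could be biological, or could be created by the label, since changing a molecule or its regulatory sequences can advance its arrival without sending it anywhere unusual.

The tempting interpretation is that subunits dock during assembly and only later join into bridges. However, the construct replaces the 3′ untranslated region (UTR) and may disturb interactions that defer incorporation. The supposed docked intermediate might therefore exist only in the tagged line. Detergent resistance shows that the fusion is bound, normal swimming is an insensitive test of microtubule inner proteins, and all 500 cells share any artefact.

One may conclude only that this fusion can enter growing axonemes. For two ponticulus components in T. brucei, C-terminal tagging disrupts the old-flagellum preference seen with N-terminal tags while preserving axonemal localisation, by a mechanism not yet tested. The researcher should make an N-terminal mNeonGreen line retaining the native 3′ UTR, and compare the lines' new-to-old ratios across flagellar growth. Enrichment in the old flagellum with that tag alone would suggest that the subunit normally arrives late, removing the case for early docking. Any disagreement should be resolved with an antibody against the subunit in wild-type cells.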